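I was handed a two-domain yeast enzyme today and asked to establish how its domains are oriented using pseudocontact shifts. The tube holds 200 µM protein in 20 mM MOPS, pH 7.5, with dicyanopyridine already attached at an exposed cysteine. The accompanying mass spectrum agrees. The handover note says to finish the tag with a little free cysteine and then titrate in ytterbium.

A little cysteine would be reasonable for other cyanopyridines, but I need two slow, salt-dependent condensations. With 10 mM overnight in this MOPS, I would expect no addition, and with salt added, only one. I therefore have to change both conditions.

I will exchange into Tris with NaCl, then assemble final concentrations of 50 µM enzyme, **0.5 M cysteine and 300 mM NaCl** in 50 mM Tris-HCl, including 10 mM TCEP to prevent cystine precipitation. At pH 7.5 and 25 °C, thirty minutes should do.

My target is 208 Da above the handover spectrum. If I see only half that gain, I will revisit my salt and cysteine calculations before waiting longer. Should the enzyme dislike this mixture, I will run time courses at several levels of each, because little is known about how the salt requirement varies among proteins.

Low-salt buffer comes after the mass is right. I will then add 6850 M⁻¹ cm⁻¹ to my 280 nm coefficient and stop the ytterbium titration near 0.6 equivalents.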